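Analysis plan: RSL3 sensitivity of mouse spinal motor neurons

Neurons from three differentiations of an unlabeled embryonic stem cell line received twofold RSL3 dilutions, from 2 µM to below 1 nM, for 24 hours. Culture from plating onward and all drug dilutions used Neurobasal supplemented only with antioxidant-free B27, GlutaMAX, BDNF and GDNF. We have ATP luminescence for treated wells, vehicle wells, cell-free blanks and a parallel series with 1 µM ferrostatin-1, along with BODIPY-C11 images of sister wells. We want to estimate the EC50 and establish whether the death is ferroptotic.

Fit the standard dose-response curves and report their EC50 as the sensitivity of these cultures in this medium.

That reading would be doubtful if the wells held a thiol additive such as β-mercaptoethanol, which is common in motor neuron recipes and can suppress RSL3 killing even with antioxidant-free B27. Here, neither the culture medium nor the drug diluent was supplemented with a thiol, so there is no additive to remove and no need for a second medium arm.

1. Average the blanks and the vehicle wells separately for each plate.
2. Convert each reading to percent viability as 100 × (treated − blank) / (vehicle − blank).
3. Average technical replicates at each dose, then fit a four-parameter logistic curve against log concentration for each differentiation. Inspect the residuals and confirm that the doses cover both plateaus.
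4. Report the three EC50 values and their geometric mean, treating the differentiation as the unit of replication. If a curve never falls to half viability, report its EC50 as greater than 2 µM and give the individual values without a mean.
5. Normalize the ferrostatin-1 series in the same way, and compare it with RSL3 alone at lethal doses.
6. Calculate the background-corrected ratio of oxidized to reduced BODIPY-C11 signal, and compare treated wells with vehicle. The line carries no GFP to overlap with the dye.
7. Call the death ferroptotic if RSL3 increases dye oxidation and ferrostatin-1 restores viability.

Publish the medium recipe alongside the estimate. Reports of protection by β-mercaptoethanol differ among labs, so anyone adapting this plan to a medium containing it should compare curves with and without it. The present analysis can proceed on the data already collected.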